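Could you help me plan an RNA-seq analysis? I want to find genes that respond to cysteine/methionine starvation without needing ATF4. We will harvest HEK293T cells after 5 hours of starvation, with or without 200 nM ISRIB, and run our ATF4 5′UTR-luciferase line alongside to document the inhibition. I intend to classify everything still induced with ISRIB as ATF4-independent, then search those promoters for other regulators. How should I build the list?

Your classification requires ATF4 induction to be gone, so settle that before sequencing. In HEK293T cells starved this way, 200 nM ISRIB leaves part of the induced protein at 5 hours, although reporter induction at 7 hours is fully blocked. Genes driven by the remaining ATF4 could land on your list and misdirect the promoter search. Validating the reporter under ER stress won't protect you, because there the drug blocks both signals.

1. Plate extra dishes of the cells you will sequence. Include fed, starved and tunicamycin (2 µg/ml) conditions, each with and without ISRIB.
2. Blot endogenous ATF4 at the RNA harvest time. This detects the residual protein, although an advantage over luciferase in paired samples has yet to be demonstrated.
3. Check that ISRIB blocks the tunicamycin response, which confirms drug activity.
4. Compare ATF4 in starved, drug-treated cells with the fed level.

If it is still elevated, call your genes "induced despite ISRIB", and use a verified ATF4 knockout to decide which belong in the promoter search.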